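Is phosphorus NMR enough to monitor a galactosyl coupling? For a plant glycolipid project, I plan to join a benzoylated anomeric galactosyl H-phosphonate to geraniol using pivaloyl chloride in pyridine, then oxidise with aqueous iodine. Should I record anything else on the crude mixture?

Yes, take a ¹H NMR or mass spectrum. With axial, disiloxane-protected 4-azidoarabinose, this chemistry can attach pyridine to the anomeric carbon, producing a major pyridinium by-product whose cation gives no phosphorus signal. That isn't established for your galactose, so look for it.

If it appears, try less nucleophilic 2,6-lutidine for both coupling and oxidation. The arabinose typically gives 30–40% diester that way, after a day's coupling. Your yield may not rise, so run half a batch to completion in each base, quantify diester by ³¹P NMR against an internal standard before extraction, and scale up the winner.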